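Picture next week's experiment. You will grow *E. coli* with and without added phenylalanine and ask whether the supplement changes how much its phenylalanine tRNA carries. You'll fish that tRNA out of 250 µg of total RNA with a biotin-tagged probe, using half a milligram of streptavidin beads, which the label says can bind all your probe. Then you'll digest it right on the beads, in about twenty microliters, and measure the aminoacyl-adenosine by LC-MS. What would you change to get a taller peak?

Change the RNA. Take it up to 500 micrograms and you can expect about three quarters more signal. Past that, I can't promise you anything.

Many of you wanted to double the beads, didn't you? Do that and more than half your peak disappears. You already had room for all the probe, and now you have twice the solid material in the same tiny drop. Perhaps it gets in the way of cleavage, or perhaps the product sticks to it. We don't know why the signal falls, but it does. And an internal standard that you add after taking the beads away can't tell you what went missing earlier. So if only your unsupplemented culture gets extra beads, you can manufacture a nutritional effect with your pipette.

We know this for this one tRNA on one kind of magnetic bead, so check your own bottle. Split a single RNA preparation, put replicates on half a milligram and on one milligram, and compare normalized signals. Take the winner, and give both cultures exactly that bead mass and the same amount of RNA.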